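Tiny spikes on an adult zebrafish's lower jaw are tipped with dead, leaky cells. These soak up calcein, a dye used to reveal mineralizing bone. Anyone who measures the glow of the whole jaw is therefore measuring some skin and calling it skeleton.

In mice, a Cdh5-Cre line used to mark the lining of blood vessels also marks sensory neurons, probably because its promoter is briefly active in their embryonic precursors. Fluorescent area then exaggerates the vessels in sensory ganglia. Each label is dependable in some tissues but meets an additional target in others.

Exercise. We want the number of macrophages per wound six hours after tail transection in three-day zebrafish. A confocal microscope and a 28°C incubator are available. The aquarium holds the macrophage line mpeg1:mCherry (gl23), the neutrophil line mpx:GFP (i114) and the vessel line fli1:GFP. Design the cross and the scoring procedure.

Solution. The tempting design equates one fluorescent signal with one kind of cell. Any other cell giving that signal would then be added to the answer. Macrophages here correspond to bone and vessels, and neutrophils to skin tips and neurons, so a count of all red cells would exaggerate recruitment. Depth separates skin from bone, but these leukocytes intermingle and need a second identifier.

The fact to know is that gl23 labels some neutrophils too. With i114, they form roughly 14% of labelled cells at this wound, although colour-swapped reporters overlap by only about 2%. Cross gl23 to i114 and select larvae carrying both. Image the tail's full thickness, from the end of the caudal vascular loop to the cut. In individual slices, score green-only and evenly double-coloured cells as neutrophils. Report the remaining red cells, including those with green inclusions, as macrophages.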